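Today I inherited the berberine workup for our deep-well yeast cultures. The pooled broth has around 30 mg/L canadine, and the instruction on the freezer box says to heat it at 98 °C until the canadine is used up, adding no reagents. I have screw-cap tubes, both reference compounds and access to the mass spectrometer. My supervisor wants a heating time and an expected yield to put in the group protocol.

What would an empty canadine peak actually tell me? It would show only that the first oxidation step had happened. Berberine needs four electrons removed, and the rest seems to happen slowly. If I quit around hour four, I might collect a quarter of what hour 36 would give and wrongly blame degradation.

So I need to follow berberine itself. I'll book the block for two days and take replicate tubes, all with the same air space, at 0, 4, 12, 24, 36 and 48 hours. My protocol time will be the point after which many more hours add nothing beyond replicate scatter. If the curve is still climbing, I'll keep going.

The unheated tubes matter because the cultures may already contain berberine. I'll subtract that from each reading and divide by initial canadine, working in moles. With net yields running from a third or so to about 80%, someone else's number won't do.

The intermediates are an inference, so I'll also look for dihydro species at m/z 338. I'll note that a different vessel, medium, aeration or temperature needs a fresh curve.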